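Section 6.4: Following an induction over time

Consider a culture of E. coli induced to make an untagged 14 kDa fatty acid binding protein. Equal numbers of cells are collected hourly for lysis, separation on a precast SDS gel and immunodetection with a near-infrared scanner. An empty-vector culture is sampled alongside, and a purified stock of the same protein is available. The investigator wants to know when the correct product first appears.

A positional standard should travel in the same surroundings as the unknown. Cell contents can retard a small protein, making authentic product look too large beside a clean stock. When planning the first gel, therefore, blend some stock into empty-vector lysate before adding sample buffer, matching the cell load and expected signal. Load this beside the time points, with stock alone and untreated empty-vector lysate. Score bands that line up with the blend and are absent from the untreated control. Retardation is not established for proteins generally, so compare blend and stock to see whether yours is affected.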